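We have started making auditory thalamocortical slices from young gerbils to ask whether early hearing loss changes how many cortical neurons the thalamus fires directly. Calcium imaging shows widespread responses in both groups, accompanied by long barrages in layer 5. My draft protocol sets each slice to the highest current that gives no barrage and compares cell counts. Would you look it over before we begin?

A quick comparison could report a change in thalamic drive when only network excitability differs. The barrages are UP states, and they can start below the current required for direct spikes. Staying beneath them would miss direct targets, especially in whichever group bursts more easily. The evidence is modest and comes from mice, so measure both thresholds across intensities in your gerbils. If dependable, pulse-locked spikes come well before bursts, normal ACSF may do.

Otherwise, calibrate every slice to a current that reliably elicits UP states in normal ACSF and none in high-divalent ACSF, using four pulses at 40 Hz. Make the latter with 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate. Accept a slice only if its early field potential survives the switch unchanged.

Still in high divalents, average at least nine trials and score cells whose ΔF/F passes three baseline standard deviations over about 130 ms. Confirm that washout restores the barrages. Patch some cells in both groups, since this solution can hide direct responders and does not guarantee monosynaptic ones.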